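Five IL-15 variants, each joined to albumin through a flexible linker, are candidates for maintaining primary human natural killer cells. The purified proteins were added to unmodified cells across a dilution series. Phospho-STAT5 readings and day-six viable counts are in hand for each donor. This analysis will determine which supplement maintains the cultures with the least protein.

Candidates will be ranked by potency in the standard way. That ranking can reverse when cells constitutively express a cytokine tethered to its own receptor, which calls for screening weakened ligands across linkers. Here the fusion partner is albumin and the protein is supplied in solution, so the concern does not apply. We will fit four-parameter logistic curves for each donor, compare log EC50 values within donors, and choose the variant that reaches full day-six viable yield at the lowest concentration. Phospho-STAT5 will serve as supporting evidence.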